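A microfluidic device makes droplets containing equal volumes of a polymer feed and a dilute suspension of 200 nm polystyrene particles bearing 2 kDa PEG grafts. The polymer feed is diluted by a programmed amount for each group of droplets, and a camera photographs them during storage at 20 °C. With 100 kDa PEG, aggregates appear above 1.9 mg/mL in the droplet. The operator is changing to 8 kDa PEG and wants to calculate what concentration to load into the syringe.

Aggregates appear when excluded polymer creates enough attraction between particles. For hard spheres of radius R, the contact attraction is about 2πRnδ² in units of kT, where n is chain number density and δ is coil radius. At mass concentration c and molecular weight M, n scales as c/M and δ roughly as M^0.58. Onset therefore scales as M^−0.16, rising only 1.5-fold here. Overlap concentration scales as M/δ³, giving about sevenfold.

Neither argument includes the soft graft, which small coils may penetrate, and dilute formulas fail beyond overlap, near 50 mg/mL for this PEG. The working relation must therefore be empirical:

Short-chain onset ≈ (40 to 50) × long-chain onset.

This gives roughly 75–95 mg/mL in the droplet, so a sweep around either theoretical value would probably show nothing. Equal-volume mixing doubles the required feed to 150–190 mg/mL. Load 300 mg/mL for headroom, sweep droplets from 0 to 150 mg/mL, and look for rapid separation and sediment. The relation is thinly supported, so refine around the first positive droplets and confirm that collected flocs redisperse on dilution.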